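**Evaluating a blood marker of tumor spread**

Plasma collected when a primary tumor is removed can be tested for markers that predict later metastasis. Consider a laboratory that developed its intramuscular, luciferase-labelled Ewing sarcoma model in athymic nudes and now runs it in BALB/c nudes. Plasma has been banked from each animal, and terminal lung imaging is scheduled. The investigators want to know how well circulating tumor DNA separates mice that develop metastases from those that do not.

A marker can be judged only against correct outcomes. In BALB/c nudes, half or more of the animals may harbor deposits too small to luminesce, so imaging would make correct predictions look like false positives. Assign outcomes by histology instead. Fix every lung, examine evenly spaced hematoxylin and eosin sections, and compare marker levels between histology-positive and histology-negative mice. Base animal numbers on histological incidence too. Because support for this host effect is limited and inconsistent between laboratories, check both readouts in about ten untreated animals first.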